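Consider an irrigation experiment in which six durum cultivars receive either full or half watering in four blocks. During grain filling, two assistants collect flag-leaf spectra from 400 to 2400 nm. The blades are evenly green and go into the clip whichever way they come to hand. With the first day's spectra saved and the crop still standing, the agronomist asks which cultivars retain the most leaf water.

Orientation must be settled before cultivars are ranked, because turning a leaf over can shift an index more than irrigation does. A wheat flag leaf's underside is brighter in the near infrared and darker around 1600 nm. Both differences raise the reflectance index (R860 − R1600)/(R860 + R1600), making that side seem wetter. Yet the upper side is darker in the strong water bands at 1400 and 1900 nm. The 1600 nm contrast therefore probably arises from structure or dry matter.

1. Rescan leaves from every plot on both sides, labeling each spectrum.
2. Plot mean lower-minus-upper reflectance for each regime.
3. Test every index for side, watering and their interaction, including cultivar and random effects for block, plot and leaf. Avoid a blanket correction, since the gap may change with watering.
4. Rank cultivars on one fixed side, or on equivalent water thickness fitted with the PROSPECT leaf model, which appears insensitive to side.

The evidence for these patterns is narrow, so verify the ranking on a subset using (fresh mass − dry mass)/area.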